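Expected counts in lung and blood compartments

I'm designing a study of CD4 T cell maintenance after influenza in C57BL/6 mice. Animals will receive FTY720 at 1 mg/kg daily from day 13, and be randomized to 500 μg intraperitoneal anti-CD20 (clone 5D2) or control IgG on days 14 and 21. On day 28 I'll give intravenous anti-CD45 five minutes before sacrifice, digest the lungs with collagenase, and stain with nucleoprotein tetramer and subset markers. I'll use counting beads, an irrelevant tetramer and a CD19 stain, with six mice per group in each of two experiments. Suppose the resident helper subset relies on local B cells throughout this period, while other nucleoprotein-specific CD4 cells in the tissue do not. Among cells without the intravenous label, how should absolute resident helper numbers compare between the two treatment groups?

If I imagine finding no difference despite a real dependence, my first suspect is that local B cells survived. Anti-CD20 clears circulating cells more readily than tissue cells, and FTY720 restricts recirculation, so an empty blood sample could mislead me. Enough lung B cells would have to persist to keep supporting the helpers. Two 500 μg doses over two weeks in recently inflamed lung should deplete them substantially, though, and my CD19 stain can show this directly if I read it in the lung fraction lacking intravenous label. Partial depletion would more likely shrink the difference than erase it.

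The step my controls really can't see is extraction. Beads count what reaches the tube, and neither they nor the irrelevant tetramer reveal cells left in the tissue or killed during digestion. But losses shared by both groups preserve the ratio. To hide a severalfold decline, recovery would have to be severalfold better after B cell depletion, which seems unlikely with identical digestion. The other nucleoprotein-specific CD4 cells also give me a useful check on general recovery.

I therefore expect clearly fewer nucleoprotein-specific resident helper cells among the unlabelled lung cells in anti-CD20 mice than in IgG controls, although the design doesn't fix the size of the drop. Priming has largely occurred before depletion, and FTY720 limits replacement from lymph nodes in both groups. The other tissue subsets should remain similar in absolute number, so their percentage will rise and the total tetramer-positive count will fall proportionally less than the helper count.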